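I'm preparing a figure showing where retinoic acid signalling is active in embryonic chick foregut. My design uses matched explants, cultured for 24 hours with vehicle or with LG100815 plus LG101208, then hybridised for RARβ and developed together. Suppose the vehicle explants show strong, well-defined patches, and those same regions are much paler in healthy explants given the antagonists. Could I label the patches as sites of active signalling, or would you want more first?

Yes, on that result you could label them as active. The concern with RARβ arises when it stains weakly and someone takes that to mean there is no signalling. The late chick tailbud is the known example: RARβ is faint there, while another target, Crabp2, is clear and usually declines when the pathway is inhibited.

Your patches would be strong to begin with, and they would fade when the receptors were blocked in the very tissue you are mapping. That demonstrates their dependence on retinoic acid signalling locally, so a second probe is unnecessary for this claim.

Photograph both groups with the same lighting and exposure, and compare anatomically equivalent regions. Outline the areas that stain with vehicle and fade with antagonists. Some remaining colour is compatible with your interpretation, because the evidence is the reduction. Word the legend in terms of where cells respond, as the stain does not give a retinoic acid concentration.

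Keep RARβ as your readout, and put the antagonist panel next to the map.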